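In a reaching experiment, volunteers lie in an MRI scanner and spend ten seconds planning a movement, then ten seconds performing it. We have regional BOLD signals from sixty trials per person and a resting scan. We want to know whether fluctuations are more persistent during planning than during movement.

Each phase supplies too few samples, so join its equal-length segments across trials. Cumulatively sum the demeaned series and detrend quadratically in windows of size s. The root-mean-square residual follows F(s) ∝ s^H.

Repeating trials can flatten this curve. Joining disturbs their rhythm and restricts fitting to short, haemodynamically smooth scales. These untested mechanisms may explain why H generally rises above the intact run's value, approaching that of segmented rest. Check this rise yourself.

It follows that processing must match. Compare planning, movement and equally cut, segment-shuffled rest within each region, over identical scales.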